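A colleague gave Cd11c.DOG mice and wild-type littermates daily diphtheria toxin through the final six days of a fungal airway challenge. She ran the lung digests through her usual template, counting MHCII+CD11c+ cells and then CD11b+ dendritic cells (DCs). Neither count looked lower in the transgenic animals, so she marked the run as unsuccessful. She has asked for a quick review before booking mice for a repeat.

Split the DC gate before repeating anything. Under these conditions, CD64+ inflammatory DCs can rise above control numbers and wholly conceal conventional DC loss in both her gates. She should count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs individually, setting boundaries on the challenged littermates. For each, she should compute 1 − (mean transgenic count / mean littermate count). If the first two fell while the third rose, depletion worked. If cDC1s persist, along with plasmacytoid DCs and alveolar macrophages, she has reason to suspect failure.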